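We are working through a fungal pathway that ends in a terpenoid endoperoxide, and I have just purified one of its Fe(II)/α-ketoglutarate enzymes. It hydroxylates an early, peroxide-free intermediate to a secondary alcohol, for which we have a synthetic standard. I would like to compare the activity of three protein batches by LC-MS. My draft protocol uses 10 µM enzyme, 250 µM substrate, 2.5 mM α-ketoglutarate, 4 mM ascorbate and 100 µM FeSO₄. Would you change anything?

Most people would begin with the iron-supplemented assay you drafted, and here that is right. Added iron becomes a concern when an enzyme may make an endoperoxide, because free Fe(II) can break the peroxide bond and leave an isomer of the same mass. Your step turns a peroxide-free compound into an alcohol, so neither has that bond, whatever happens later in the pathway. Keep the 100 µM FeSO₄, include controls lacking enzyme and α-ketoglutarate, and compare initial rates using a calibration curve made from your standard.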